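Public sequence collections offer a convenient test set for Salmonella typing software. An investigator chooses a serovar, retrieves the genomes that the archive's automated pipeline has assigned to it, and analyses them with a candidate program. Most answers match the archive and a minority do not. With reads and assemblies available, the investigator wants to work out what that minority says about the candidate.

The archive's names are themselves software output, from a run the investigator never controlled. Each arose when antigen genes were sequenced and interpreted under particular settings. A mismatch therefore has two possible origins: the candidate departs from the original program, or that program's answer does not reproduce.

To separate these, run the original program locally. Among M mismatches, count the R for which it now sides with the candidate. Then R/M is the share that disappears on retyping, and it can be the majority. Its size is poorly established across serovars, so calculate it for each collection.

Scattered failures should yield assorted alternatives, whereas a hidden relative should repeatedly yield the same antigen change. Such a relative should also join that alternative's references in a fliC, fljB or rfb tree, and separate when core allele profiles and gene content are clustered. Correct the archive's name when all these predictions hold. A cgMLST serovar label tests none of them, since it simply borrows a neighbour's name. Genome separation without antigen separation leaves the question open.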